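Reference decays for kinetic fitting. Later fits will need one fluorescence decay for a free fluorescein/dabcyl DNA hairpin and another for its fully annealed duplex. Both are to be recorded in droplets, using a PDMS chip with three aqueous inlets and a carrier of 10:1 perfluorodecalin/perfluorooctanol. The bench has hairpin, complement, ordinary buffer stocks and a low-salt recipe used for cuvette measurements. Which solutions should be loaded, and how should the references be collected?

1. Make a working buffer of 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. The NaCl is the critical choice. At low salt, the hairpin's decay in these droplets departs from its cuvette decay, whereas at 150 mM the distortion is gone. The water-oil interface is the likely source, though material from the carrier, chip or tubing could be responsible instead.

2. Set the low-salt recipe aside, even if it passes a cuvette salt series. In a cuvette the hairpin gives the same decay at either salt level, so that series cannot reveal the problem. A distorted reference would pass an effect of the droplets into every fit that uses it.

3. Prepare the hairpin in working buffer to give 1 µM labelled DNA in the droplets. Prepare the duplex at the same labelled concentration by annealing the hairpin with its complement. Let both equilibrate, because a reference must represent a sample that has stopped changing.

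4. Use working buffer in all three aqueous inlets, including any that carries no DNA. A stream of plain water would lower the salt when the flows join.

5. Record each sample in a cuvette and in droplets on the same instrument. Under these conditions the two formats match for both hairpin and duplex, so the cuvette record gives you a direct check on the setup.

6. Collect droplet decays near the start, middle and end of the channel. Equilibrated samples in this buffer give the same decay throughout, which lets one reference per species serve for all reaction times.

7. If the later kinetics will include a protein or peptide, confirm that it binds the DNA in working buffer, since salt can change binding.

8. File both decays with the buffer composition, and run the kinetic experiments in that same 150 mM NaCl buffer.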